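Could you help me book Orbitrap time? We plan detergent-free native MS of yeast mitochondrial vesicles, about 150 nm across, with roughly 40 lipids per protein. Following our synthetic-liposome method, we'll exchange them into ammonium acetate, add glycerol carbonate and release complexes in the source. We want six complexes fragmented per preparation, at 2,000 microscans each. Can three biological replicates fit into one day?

That depends on how long each spray lasts, and your estimate would come from a method developed for material of quite different composition. A borrowed recipe provides for the original sample's difficulties. It may supply force that the new sample doesn't need, while offering nothing against a weakness that the original never had.

Synthetic liposomes carry up to 1,000 lipids per protein. You have far less lipid to disperse, so gentler supercharging will probably do. Crowded native vesicles, however, tend to aggregate. I suspect that your spray would fade partway through the target list, and that replicates would seem to differ merely because some ran longer.

Choose the supercharger for your lipid-to-protein ratio before booking. Plain glycerol, although normally removed for native MS, supercharges mildly and stabilises membranes, and it can keep bacterial vesicles spraying for around two hours. Yours need their own pilot.

Leave out the glycerol carbonate, and prepare about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol. Run it beside a glycerol-free portion, with matching emitters and settings. If it suits mitochondria, it should resolve more complexes without collision-cell activation and last through all six acquisitions. Time that run, and book three such blocks plus changeovers.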